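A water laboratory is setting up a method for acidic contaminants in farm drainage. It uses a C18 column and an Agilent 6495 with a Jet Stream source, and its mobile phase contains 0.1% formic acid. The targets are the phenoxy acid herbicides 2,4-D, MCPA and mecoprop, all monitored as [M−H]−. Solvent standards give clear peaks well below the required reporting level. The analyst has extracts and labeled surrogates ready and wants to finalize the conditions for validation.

The additive deserves a second look when a panel contains sartans measured as [M+H]+. On a Jet Stream source, most of those drugs can respond about ten times more strongly with 1 mM ammonium fluoride than with 0.1% formic acid. That benefit depends on compound class. This panel contains only phenoxy acids in negative mode, for which the additive changes response by just a few tens of percent. Since sensitivity is already ample, the analyst should keep formic acid and validate as usual.

First, inject a dilution series and find the concentration at which each herbicide's weaker transition has a signal-to-noise ratio of 10. Confirm that calibration is linear across the expected sample range.

Next, spike a portion of drainage extract and prepare a solvent standard at the added concentration. Calculate the matrix effect as 100 × (spiked extract area − unspiked extract area) / solvent standard area, aiming for 80–120%. Improve the cleanup if necessary, and carry the labeled surrogates through every batch.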